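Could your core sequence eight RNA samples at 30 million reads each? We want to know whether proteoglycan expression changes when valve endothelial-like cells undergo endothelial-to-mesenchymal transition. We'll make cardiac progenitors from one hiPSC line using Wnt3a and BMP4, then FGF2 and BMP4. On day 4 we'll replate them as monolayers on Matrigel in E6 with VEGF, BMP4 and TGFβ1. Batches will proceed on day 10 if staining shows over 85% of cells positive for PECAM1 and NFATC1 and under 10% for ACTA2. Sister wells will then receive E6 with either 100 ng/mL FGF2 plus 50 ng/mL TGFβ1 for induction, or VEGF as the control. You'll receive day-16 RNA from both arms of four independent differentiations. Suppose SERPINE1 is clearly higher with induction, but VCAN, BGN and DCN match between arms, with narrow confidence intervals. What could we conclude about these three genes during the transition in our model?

Thirty million reads should be ample for these genes if they are reasonably expressed, and pairing sister wells across four differentiations controls for much of the batch variation. Narrow intervals would also rule out a large difference hidden by noise. I would believe that the arms match on day 16. To say anything about the transition, however, one arm must have undergone it while the other stayed endothelial.

SERPINE1 cannot establish that. It is a direct TGFβ target and rises even in cells that remain endothelial, so it shows that your ligand worked. It would also be higher with added TGFβ1 if both cultures had become mesenchymal.

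What will the control cells be by day 16? Your staining makes a poor starting population unlikely, but it comes six days before harvest. Endothelial cells made from hiPSCs are prone to drifting towards a mesenchymal state, though results differ between labs, and yours will already have spent six days in BMP4 and TGFβ1, which promote the transition in developing valves. They then sit in minimal medium with VEGF, which supports endothelial identity but does not ensure it, and nothing blocks their own TGFβ signalling. The small ACTA2-positive fraction could also expand.

If that happens, VCAN, BGN and DCN could change substantially in both arms and finish at the same level. You would report no change in genes that had actually changed during the transition. Further replicates would only tighten the intervals around that misleading result. I cannot tell how far your controls will drift, but it is plausible enough to undermine the conclusion. Lineage markers in the sequencing would help, although without a baseline they could not show how far either arm had moved.

From these eight samples, you could conclude only that induction leaves the three transcripts similar to VEGF treatment at day 16 in this line. I would sequence twelve, adding day-10 RNA from each differentiation, and have you stain both arms for PECAM1 and ACTA2 at harvest. If controls stay endothelial, induced cells convert and expression matches baseline, you can report no appreciable net change across the transition.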